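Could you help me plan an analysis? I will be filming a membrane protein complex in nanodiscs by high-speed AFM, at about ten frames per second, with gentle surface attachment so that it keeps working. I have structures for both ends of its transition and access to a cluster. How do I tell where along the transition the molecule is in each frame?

An AFM frame is a sequence of lines taken at different moments, so a mobile molecule has no single pose in it. In simulated SecYAEG–nanodisc images, this alone makes the best-correlating static structure exactly right less than half as often. Assume your complex is at risk.

Before spending over a month on computation, fit a few hundred simulated frames of known state, with and without jitter resembling yours. Stay with static fitting if it separates what you need. Neighboring intermediates will probably be confused, which calls for this plan:

1. Run all-atom dynamics of the transition and cluster it into states.
2. Render clean images and noisy copies with independently displaced lines. Begin with caps of 1.2 nm, 5° tilt and 10° rotation, enlarging them to cover your distortion, because much larger motion defeats the network.
3. Train a combined classifier and denoiser, and test it on held-out trajectories and two real samples of different known states.
4. Feed it stage-subtracted, centered crops, accept its states, and fit orientations to the denoised output.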